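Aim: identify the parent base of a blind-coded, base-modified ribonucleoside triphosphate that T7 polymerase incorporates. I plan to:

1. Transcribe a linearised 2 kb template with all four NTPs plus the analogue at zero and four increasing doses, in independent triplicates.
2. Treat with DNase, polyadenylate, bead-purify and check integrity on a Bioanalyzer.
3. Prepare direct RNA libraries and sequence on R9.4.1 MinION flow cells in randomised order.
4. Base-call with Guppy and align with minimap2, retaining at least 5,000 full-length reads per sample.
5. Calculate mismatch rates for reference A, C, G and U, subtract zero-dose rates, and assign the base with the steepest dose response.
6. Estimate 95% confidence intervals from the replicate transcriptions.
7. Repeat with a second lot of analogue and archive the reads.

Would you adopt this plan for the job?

Imagine we are riding along with one analogue molecule. T7 polymerase inserts it in competition with its parent nucleotide, so increasing the dose should increase substitution. High doses might shorten transcripts, but the integrity check would reveal serious trouble. Leftover analogue might enter the poly(A) tail, but that lies outside the alignment, and enough reads must still be recovered. Neither looks likely to misidentify the parent.

Now our residue enters the pore, where it is never measured alone. In an R9.4.1 pore, roughly five neighbouring bases shape the current together, so one modification disturbs several successive signal levels. Guppy then explains those disturbances using ordinary bases. It may miscall the modified position, but it may equally call that position correctly and miscall a neighbour, or report a deletion that our mismatch count ignores.

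That matters because step five assumes the errors land on the parent base. For some analogues, such as pseudouridine, they largely do. For an unknown modification, we have no such assurance. A modified C could be read as C while pushing adjacent A or U positions into error, giving the wrong base the steepest slope.

Would a 2 kb template average this away? It provides many contexts and dilutes individual quirks, but the four bases differ in how readily they are miscalled, so spillover need not fall evenly. Subtracting the zero-dose rates removes background errors, whereas these errors grow with dose. A second lot would reproduce them, and we could end up with narrow confidence intervals around the wrong answer.

I am fairly confident that this risk is too substantial to let mismatch slopes decide, so I would make one change and assign the parent by nucleotide omission. We run four transcriptions, each lacking one ordinary NTP, with and without analogue, and see which regains product. A short template with an initially G-only leader, primed with GMP or a suitable oligonucleotide, helps accommodate inefficient incorporation.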